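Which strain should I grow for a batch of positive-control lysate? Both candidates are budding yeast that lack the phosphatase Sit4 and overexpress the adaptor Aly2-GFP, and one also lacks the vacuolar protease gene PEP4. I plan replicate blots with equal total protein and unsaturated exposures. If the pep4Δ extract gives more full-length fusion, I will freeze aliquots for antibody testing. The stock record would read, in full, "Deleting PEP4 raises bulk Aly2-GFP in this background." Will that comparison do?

Your record claims only an amount in an extract, and that is exactly what a blot measures. The comparison will do.

Trouble arises when someone uses the same increase to say where a protein is degraded. In yeast without Sit4, overexpressed Aly2-GFP goes up strongly on losing PEP4, although the regained protein sits in the cytoplasm and GFP does not pile up in the vacuole. Someone claiming vacuolar degradation would need to see the fusion enter that compartment and show that its breakdown requires Pep4.

Neither your wording nor your use of the lysate depends on a site. Once the cells are broken, full-length fusion serves as an antibody control wherever it used to be and whatever made it more plentiful. You have no need for microscopy or decay measurements.

Run the blots as planned, normalize the full-length band to total protein, and compare the strains. Expect the double mutant to give the richer extract. Grow the winner, freeze your aliquots, and keep the record as written.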